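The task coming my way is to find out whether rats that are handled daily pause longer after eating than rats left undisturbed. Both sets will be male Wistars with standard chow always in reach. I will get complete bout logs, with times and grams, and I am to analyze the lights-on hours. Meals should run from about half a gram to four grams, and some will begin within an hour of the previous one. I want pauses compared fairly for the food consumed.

Half a gram to four grams is an eightfold range, chosen by the rats themselves. Across such a spread, the satiety ratio (the pause after the first meal divided by its weight) mispredicts daytime waits in male Wistars with free chow. Calculated gut fullness does better. Leftovers from earlier meals are the likely reason, although using every meal and allowing an intercept might explain the gain instead.

So I need each rat's entire log in time order. Beginning from zero after a long pause, I will update fullness x at every bout:

x_start = max(0, √x_previous_end − k × gap/2)²

x_end = x_start + grams eaten

I will use k = 0.00055, with gap as seconds since the rat stopped eating.

Then I will pool the lights-on meals within each handling group and fit interval = a + b × fullness at meal end. I expect a broad cloud of points. My answer will be the two groups' predicted pauses at the same fullness, chosen inside the range they share.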